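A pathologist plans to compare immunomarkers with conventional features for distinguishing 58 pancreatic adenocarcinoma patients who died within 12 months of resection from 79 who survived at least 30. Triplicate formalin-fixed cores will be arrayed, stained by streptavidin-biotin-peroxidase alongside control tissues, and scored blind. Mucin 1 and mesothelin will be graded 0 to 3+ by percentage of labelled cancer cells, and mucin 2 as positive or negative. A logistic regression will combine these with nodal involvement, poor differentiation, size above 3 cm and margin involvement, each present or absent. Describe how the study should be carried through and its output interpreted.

The work should begin by confirming diagnoses and survival, excluding postoperative deaths, and recording adjuvant treatment. Cores should sample representative invasive tumour, with both outcome groups mixed across arrays. Grade boundaries, the rule for combining triplicates and the handling of lost cores should be fixed before scoring.

One concern is that four-tier markers could have an unfair advantage over binary conventional features. Dichotomising size or node count does discard information. However, each marker entered as a single ordinal term uses one coefficient, just as a binary feature does, and extra tiers cannot produce a real association where none exists. The conventional categories are also ordinary clinical ones. Coding could tip a close contest, but is unlikely to explain a large advantage. Refitting with dichotomised markers, and with continuous size and node count where available, will show which applies.

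A second concern is the omission of patients who died between 12 and 30 months. Comparing extremes is efficient for finding associations, but generally gives stronger odds ratios and discrimination than an unselected cohort would. Both sets of predictors face the same selection, so their comparison remains useful, although the fitted probabilities are not clinical risks.

The study can proceed as designed. With 58 early deaths and seven coefficients, there are about eight events per term, enough for a prespecified model with bootstrap correction. Mucin 2 may be positive too rarely for a precise estimate. Conventional-only, marker-only and combined models should be compared by corrected area under the ROC curve, with a likelihood-ratio test for adding the markers. Odds ratios need confidence intervals and explicit units, since one grade step is not equivalent to nodal involvement. If mucin 1 or mesothelin improves the conventional model, it adds prognostic information for separating early death from long survival, pending validation in consecutive patients. A nonsignificant conventional feature would not thereby be shown to be unimportant.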